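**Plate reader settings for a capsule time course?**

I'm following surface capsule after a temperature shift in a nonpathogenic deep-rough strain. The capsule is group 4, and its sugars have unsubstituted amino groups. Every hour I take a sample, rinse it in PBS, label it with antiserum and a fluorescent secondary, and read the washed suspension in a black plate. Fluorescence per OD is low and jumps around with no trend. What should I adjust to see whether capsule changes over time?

**Best answer:** Most people would raise the gain or add antibody, while keeping the cells alive to spare the epitopes. That cannot restore capsule lost during preparation. Without an LPS anchor, yours probably sheds by a different amount from each sample.

Change the order of your steps so that formalin comes first. At each time point, give the sample one gentle spin with no rinse. Take it up at 2 × 10^7 cells/mL in PBS containing 0.5% formalin and no Tris, glycine or BSA. Mix overnight at room temperature, giving every sample the same duration. Then wash, label and read, subtracting a secondary-only well before normalizing to cell density.

The amino groups that make aldehydes look risky probably allow the capsule to be cross-linked onto the cell, and a polyclonal serum can still bind afterward. Fixation after labeling won't recover the signal.

This isn't established for every polymer. Before repeating the time course, process a few cultures both ways, with polymer-negative and unrelated-serum controls. Look for stronger, steadier specific fluorescence, and reduce the fixation time if it drops.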